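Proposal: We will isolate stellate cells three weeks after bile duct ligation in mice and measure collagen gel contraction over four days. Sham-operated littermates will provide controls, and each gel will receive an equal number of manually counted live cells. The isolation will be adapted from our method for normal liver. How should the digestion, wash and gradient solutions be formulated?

Review: Unequal yields are the obvious objection, but seeding by live count answers it. I am more concerned that the injury may change what the organ contains. When a donor's barriers fail, living bacteria can enter tissues ordinarily treated as clean, and sterile solutions offer no defence against them.

Mice on a choline-deficient, amino acid-defined, high-fat diet illustrate the risk. Their liver preparations can be persistently contaminated while chow preparations are spared, probably through migration from the gut. Ligation might do likewise, spoiling just the injured group's gels or making damaged cells seem weakly contractile. That diet also yields fragile, green-autofluorescent, apparently stellate cells full of droplets, so examine your fractions without presuming that fibrosis empties them.

This model needs its own test. Culture one ligated and one sham preparation beside a buffer-only well, inspect daily, and reserve liver for 16S qPCR. If growth is restricted to the ligated animal, start antibiotics at digestion and include them in every later solution. Working doses from the diet model are 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Maintain cover in culture, and give shams the same regimen, since its effect on contraction is unknown.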